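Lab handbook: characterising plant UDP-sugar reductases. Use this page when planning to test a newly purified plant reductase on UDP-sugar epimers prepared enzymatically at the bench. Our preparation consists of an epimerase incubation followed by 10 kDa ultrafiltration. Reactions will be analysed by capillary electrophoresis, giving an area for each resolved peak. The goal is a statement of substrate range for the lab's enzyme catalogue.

In an epimerase-generated mixture, a peak can shrink without being a substrate of the reductase, even after filtration. One substrate can thus look like several. This is known with GDP-linked sugars for one Campylobacter jejuni epimerase and one filtration protocol, and its frequency elsewhere is not established. Residual epimerase is the leading but untested explanation. The sugars might also interconvert unaided, or through activity in the reductase preparation. The following is a workable way to assign substrates from products.

1. Follow product formation, taking the first sample within 5 minutes. Good substrates can be exhausted that early. Several losses feeding one product, or product still accumulating after its apparent substrate has gone, suggest interconversion.

2. Include a reaction without reductase, and compare products, cofactor turnover and free UDP. Products can comigrate with starting sugars, and unstable sugars can simply decompose.

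3. Set up the starting isomer with reductase and cofactor, never adding epimerase. This shows whether that isomer is itself used. Additional products in the full mixture point to the remaining epimers, though not to any particular one, so establish their configurations where possible.

4. If the epimers cannot be purified, prepare fewer of them with a more selective epimerase. This narrows the candidates. Stop that incubation early, because further epimers can appear within a few hours.

5. Look for carryover. Spike the filtrate and an epimerase-free mock filtrate with fresh starting isomer, omit reductase, and follow replicates for the full assay time. Epimers clearly rising only in the real filtrate show remaining epimerase; first try removing it differently, then repeat the check. Comparable rises suggest spontaneous change, which no filter prevents. Flat traces do not excuse you from steps 1 to 4, since this check can miss slight carryover and does not examine the reductase preparation.

6. Catalogue an isomer as a substrate only if a product is traceable to it. Otherwise write that the mixture yields product.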